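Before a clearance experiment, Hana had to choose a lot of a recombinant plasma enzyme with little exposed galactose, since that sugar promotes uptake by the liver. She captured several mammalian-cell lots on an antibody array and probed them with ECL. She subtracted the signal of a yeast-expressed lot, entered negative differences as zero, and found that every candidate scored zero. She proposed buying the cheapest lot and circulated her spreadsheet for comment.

The spreadsheet cannot yet support a purchase, because the subtraction assumes that the yeast lot contributes only background. A yeast glycoprotein with nothing but high-mannose N-glycans detectable can still attract ECL, as well as GSL-1 and EEL. Its ECL reading can be higher than that of a galactose-bearing version. Subtracting it could turn every candidate into a zero and send a rapidly cleared lot into the experiment.

This behavior is not reported consistently, so Hana should look at her raw yeast and buffer spots to see whether it occurs here.

She should then split each candidate into a β1-4-galactosidase digest and a mock digest, confirm galactose removal by mass spectrometry, and measure both across dilutions with equal capture shown by an antibody probe. After checking that digested wells approach buffer, she should take their mean plus three standard deviations as the cutoff. Lots that exceed it and lose signal on digestion have exposed galactose. Within the range where signal rises with input, she should favor lots showing the least galactosidase-sensitive signal, and only then consider price.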